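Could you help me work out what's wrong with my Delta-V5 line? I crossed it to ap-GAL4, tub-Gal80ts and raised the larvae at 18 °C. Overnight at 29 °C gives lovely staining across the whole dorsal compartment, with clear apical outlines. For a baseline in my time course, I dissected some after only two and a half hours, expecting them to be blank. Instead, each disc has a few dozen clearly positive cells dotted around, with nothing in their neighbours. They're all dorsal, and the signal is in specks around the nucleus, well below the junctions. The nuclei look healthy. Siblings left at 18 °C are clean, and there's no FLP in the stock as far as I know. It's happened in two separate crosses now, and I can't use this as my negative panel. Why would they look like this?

Your line is probably fine, and you've caught the first cells switching on. Two hours at 29 °C can be enough to give scattered positive cells in a wing disc, probably because Gal80ts repression doesn't lift in every cell at once. The specks around the nucleus are most likely new protein in the ER, on its way through the Golgi to the apical surface. Dorsal restriction, clean 18 °C siblings and uniform overnight staining all fit, and you don't need FLP to explain it.

Use the siblings kept at 18 °C as your negative panel and time zero, with identical staining and imaging settings. Dissect them straight from the incubator and fix promptly. The two and a half hour sample becomes your early time point.

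To confirm, fix at 1, 2, 2.5, 3, 4 and 6 hours, shifting vials in a water bath for a sharper start. Positive cells should become more numerous, with apical outlines following the specks. Costain with Calnexin for ER, GM130 or Golgin-245 for Golgi and Rab5 or Rab7 for endosomes, since ER puncta can look like endosomes and Delta is also rapidly endocytosed.

If you're interested in trafficking, this is a handy window, because isolated cells against blank neighbours show you exactly whose membrane is whose. For a pulse-chase without clones, return larvae to 18 °C after the short shift and fix at 0, 1, 2 and 4 hours, adjusting the times for Delta. Take stacks through the full cell height and score cells individually, as they may start at different times.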